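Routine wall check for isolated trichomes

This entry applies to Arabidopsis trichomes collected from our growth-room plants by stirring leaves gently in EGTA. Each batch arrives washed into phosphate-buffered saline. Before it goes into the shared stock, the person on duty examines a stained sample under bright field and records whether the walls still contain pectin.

1. Mix 20 µL of suspension with 20 µL of 0.02% (w/v) Toluidine Blue O, which turns acidic polysaccharides pinkish purple.
2. Leave it in darkness for at least one hour. Vortexed trichomes color in five minutes, but stirred ones lag, probably because intact walls admit dye slowly.
3. If cells look pale, continue to two hours and see whether more turn purple, since the timing is approximate.
4. Never log pectin loss from a short stain. Suspect it only when prolonged staining and Ruthenium Red are both weak, then confirm chemically.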